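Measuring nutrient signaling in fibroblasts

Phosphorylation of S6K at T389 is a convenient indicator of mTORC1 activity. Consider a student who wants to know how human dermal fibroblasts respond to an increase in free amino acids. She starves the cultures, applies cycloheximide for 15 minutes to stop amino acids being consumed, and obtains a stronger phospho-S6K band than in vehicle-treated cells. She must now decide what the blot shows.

The blot shows a response to translation arrest, of which amino acid accumulation is only one consequence. Degradation continues after synthesis stops, so unstable proteins dwindle. Among them is NPRL2, a subunit of the mTORC1 brake GATOR1. When tagged and overexpressed, it has a half-life of roughly a quarter of an hour, so even this brief treatment could remove half. The endogenous protein may be more durable, and its share of the effect is uncertain.

To answer her question, the student should omit the drug. After 50 minutes without amino acids, cultures receive a warm, neutral mixture that returns them all, including glutamine, to normal medium levels. Glucose and any dialyzed serum stay constant. She lyses at 10 minutes and compares phospho-T389 per total S6K with that of starved, mock-treated cultures.

Where arrest is unavoidable, she should follow NPRL2 with a validated antibody, together with amino acids and phosphorylation, at 0, 5, 10, 15 and 30 minutes of drug or vehicle. Only increases that precede NPRL2 loss support a nutrient interpretation, and even these may involve other short-lived inhibitors.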